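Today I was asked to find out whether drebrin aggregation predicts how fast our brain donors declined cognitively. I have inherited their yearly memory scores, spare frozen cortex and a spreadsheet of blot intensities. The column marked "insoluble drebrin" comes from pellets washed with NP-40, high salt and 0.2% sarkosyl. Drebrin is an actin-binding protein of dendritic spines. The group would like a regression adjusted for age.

My predictor worries me. Actin survives those washes, so that column may mostly measure drebrin doing its normal job. Losing that pool could halve the band even as aggregates become more common, which would flip my slope. The precedent is thin and the mechanism inferred, so I need to check.

I'll re-extract cold, using 0.5% Triton, then 1.6 M sucrose, then 16 hours in 1 M NaCl with DNase I, magnesium and calcium, and finally two 0.5% sarkosyl washes. Spins after lysis will be 130,000 × g for 45 minutes. Above all, pilot pellets must lose detectable actin and keep a known aggregate. I'll wash harder if actin stays, and more gently if the aggregate goes.

Then I'll blot total, mild and stringent fractions for every donor. The stringent signal becomes my predictor, scored blind as present or absent if faint, although it will miss some fragile aggregates.

Until then, low spreadsheet values mean possible loss of cytoskeleton-bound drebrin. Aggregation is unresolved and could be higher in those donors.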